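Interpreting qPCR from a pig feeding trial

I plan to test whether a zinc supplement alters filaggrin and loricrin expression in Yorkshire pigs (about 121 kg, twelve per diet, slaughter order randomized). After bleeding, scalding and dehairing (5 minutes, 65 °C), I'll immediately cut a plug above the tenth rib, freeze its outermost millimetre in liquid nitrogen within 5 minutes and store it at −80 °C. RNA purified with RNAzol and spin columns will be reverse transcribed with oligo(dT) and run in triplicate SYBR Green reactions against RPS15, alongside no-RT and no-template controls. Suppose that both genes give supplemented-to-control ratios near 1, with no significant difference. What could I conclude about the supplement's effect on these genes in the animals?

I first need to ask where these transcripts are and whether those cells reach the tube. Filaggrin and loricrin are expressed mainly in the granular layer of the epidermis, and pig epidermis is only roughly a tenth of a millimetre thick. On intact skin, the outermost millimetre would include it comfortably. But scalding loosens the epidermis as well as the bristles, and dehairing then scrapes it away. After five minutes at 65 °C, I would expect most of it to be gone, leaving a sample that is chiefly dermis with some follicle remnants.

Could heat also damage the RNA? At the surface it could, and oligo(dT) priming would penalise amplicons far from the poly(A) tail. That is secondary, though, because even perfectly preserved RNA cannot report on cells that have been removed. Rapid freezing, RNAzol and columns only recover what remains.

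Would the controls warn me? Dermal cells express RPS15, so the reference could look healthy while the no-RT and no-template wells stay clean. Follicles and scraps of epidermis might even give real, late target amplification with correct melt curves. That signal would largely reflect how much epithelium escaped scraping, and since both diets receive the same processing, ratios near 1 could appear whether or not zinc had an effect.

I would therefore conclude essentially nothing about the supplement's effect on these genes in the living epidermis. Take biopsies before slaughter, or cut the plug after bleeding but before scalding, from clipped skin. Confirm that epidermis is present by histology and an epidermal transcript such as KRT10. If the samples already exist, section one beside unscalded skin to see what is left before interpreting the ratios.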